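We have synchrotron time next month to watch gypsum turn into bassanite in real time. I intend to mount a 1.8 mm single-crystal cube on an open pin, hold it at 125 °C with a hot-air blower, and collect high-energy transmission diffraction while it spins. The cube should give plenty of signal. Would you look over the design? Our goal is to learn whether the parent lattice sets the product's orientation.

Add much smaller specimens. Your beam will mainly probe the cube's core, where water beyond the blower's reach probably dissolves gypsum and regrows bassanite at random. The resulting rings would mask any oriented surface layer.

Before the visit, crush unheated gypsum to under 35 µm, then give it an hour at 130 °C. Check several porous, originally single grains by low-dose electron diffraction, looking for single-crystal bassanite spots. At the beamline, run thicknesses from micrometres up to your cube, indexing each before heating, since the crossover size has not been established.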